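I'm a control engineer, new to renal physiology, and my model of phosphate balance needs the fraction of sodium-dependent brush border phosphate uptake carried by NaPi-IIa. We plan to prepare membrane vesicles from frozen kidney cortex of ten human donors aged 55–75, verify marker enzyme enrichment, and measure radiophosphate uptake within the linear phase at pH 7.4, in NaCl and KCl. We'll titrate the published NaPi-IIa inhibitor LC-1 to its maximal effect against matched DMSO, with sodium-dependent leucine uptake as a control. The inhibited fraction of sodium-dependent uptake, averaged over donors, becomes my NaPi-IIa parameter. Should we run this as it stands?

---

The measurement equates inhibitor-sensitive uptake with NaPi-IIa uptake, so I need both sound vesicles and a clean inhibitor. Frozen cortex can yield functional vesicles, marker enrichment checks their origin, and linear uptake in sodium versus potassium isolates the relevant flux. Matched DMSO covers the solvent, while leucine uptake should reveal leakiness or collapse of the sodium gradient. Donor age limits the population described, but does not invalidate the assay.

That leaves the inhibitor. The same membrane carries NaPi-IIc, a close relative, and probably some PiT-2, and both transport phosphate with sodium. Blocking either would leave leucine uptake untouched. I do not know LC-1's selectivity across the human transporters with certainty, and being published as a NaPi-IIa inhibitor does not establish that it spares the others, particularly at the top of a titration.

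Would the curve itself warn me? If NaPi-IIa and NaPi-IIc have similar sensitivities, I would see one smooth plateau representing both. Nor can I dismiss NaPi-IIc because its role in mice is small. In humans, losing it causes hereditary phosphate wasting with rickets, so its contribution could be substantial. In control terms, two parallel gains would be identifiable only as their sum, and averaging ten donors would preserve that bias.

I would therefore not run this as it stands. I see a material, though unconfirmed, risk that maximal LC-1 inhibition includes NaPi-IIc and overestimates the parameter. Before using donor tissue, I would titrate it against human NaPi-IIa, NaPi-IIc and PiT-2 expressed separately, under matching assay conditions, and use a concentration that blocks the first almost fully while sparing the others. If no such window exists, the result should enter the model only as a combined LC-1-sensitive fraction.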